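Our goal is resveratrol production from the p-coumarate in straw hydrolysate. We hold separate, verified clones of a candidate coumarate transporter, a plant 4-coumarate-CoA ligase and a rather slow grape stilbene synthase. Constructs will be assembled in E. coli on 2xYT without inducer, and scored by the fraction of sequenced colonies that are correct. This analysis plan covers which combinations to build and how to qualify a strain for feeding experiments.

Place stilbene synthase on the plasmid no later than the step that unites transporter and ligase. It releases CoA from coumaroyl-CoA using the host's malonyl-CoA. Its slowness may limit production yet still be adequate for the tiny flux expected during cloning.

Starting with only transporter and ligase looks simpler, but background expression could activate any suitable acids in yeast extract. A thioester that the host cannot clear could then exhaust free CoA and prevent correct colonies from appearing.

That risk is extrapolated from qualitative benzoate evidence and is untested for coumarate. As a check, we will plate the two-gene and three-gene assemblies on both 2xYT and defined agar, reporting correct clones over clones sequenced. Poor recovery confined to the two-gene assembly on 2xYT would support the explanation. We will not expand screening to chase that construct.

Strains will qualify only after we confirm both activities, since losing either could mimic rescue. We will assay coumaroyl-CoA formation in lysates and compare growth with a transporter-free strain over a coumarate series, both induced and uninduced.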